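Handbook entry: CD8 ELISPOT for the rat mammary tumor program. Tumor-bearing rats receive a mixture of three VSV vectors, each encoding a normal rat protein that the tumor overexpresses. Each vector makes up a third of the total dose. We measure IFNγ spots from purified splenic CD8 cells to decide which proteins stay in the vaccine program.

Collect the deciding spleens about 30 days after the final dose.

1. Reserve those rats in advance, because self-antigen responses can keep growing when antiviral responses would be contracting.
2. Use day 10 spleens only for kinetics. At one-third dose, an immunogenic antigen can be undetectable then and positive later.
3. Harvest dose-matched irrelevant-antigen vector controls on both days, since background responses can change too.
4. Retest late negatives singly at full dose, because pooling can delay detection.

This timing rests on limited mouse evidence, so compare both harvests to check it in rats.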